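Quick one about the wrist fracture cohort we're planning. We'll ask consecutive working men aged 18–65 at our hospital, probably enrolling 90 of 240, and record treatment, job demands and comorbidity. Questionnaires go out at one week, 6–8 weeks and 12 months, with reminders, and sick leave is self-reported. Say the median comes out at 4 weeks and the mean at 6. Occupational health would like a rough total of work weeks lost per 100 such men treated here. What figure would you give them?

I'm after a total, so the mean is the number to multiply: 100 men at 6 weeks each gives 600 weeks. The median would give 400 and miss the contribution of long absences, which are real lost time.

My main hesitation is that 90 of 240 leaves 150 men unobserved. Those who decline might be quick returners with little interest in the study, or manual workers with longer absences. If they averaged 4 weeks, the overall figure would be 475 per 100, and if they averaged 8, it would be 725. To halve my estimate, they would have to average only about 1.2 weeks, and to double it, about 16. Neither seems likely for men with the same injury at the same hospital. Sampling uncertainty is already roughly 125 weeks either way, assuming a standard deviation near 6 weeks, so plausible selection effects are of a similar size.

I also wonder about the questionnaire gap, since men still off work at 6–8 weeks must recall their return months later. If a quarter of the cohort were all out by two weeks in the same direction, the total would move by only 50 weeks. Twelve months should capture nearly all the absence, provided those late returners are followed up.

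I would give occupational health about 600 work weeks lost per 100 such men, with a rough range of 450–750, noting that it comes from participants' self-reported leave.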